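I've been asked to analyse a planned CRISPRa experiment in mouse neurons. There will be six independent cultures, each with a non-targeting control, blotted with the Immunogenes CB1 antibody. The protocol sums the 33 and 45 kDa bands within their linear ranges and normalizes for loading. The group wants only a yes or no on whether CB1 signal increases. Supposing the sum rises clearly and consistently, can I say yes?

Adding unlike signals makes me pause, because a static component muffles a changing one. When cells digest fluorescent gelatin, pooling spots beneath them with distant spots similarly understates whichever kind changes more. Here, the faint 45 kDa band can climb severalfold while the strong 33 kDa band stays level. Labs disagree on that, so anyone interpreting a flat sum or quoting an effect size should check the bands individually.

But to mislead me, the muffling would have to change my answer. A constant band can shrink an increase, and cannot create one. I'm asked only about direction, given a total that has already risen. I'll sum as planned, compare each culture with its control, and answer yes if that rise appears.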